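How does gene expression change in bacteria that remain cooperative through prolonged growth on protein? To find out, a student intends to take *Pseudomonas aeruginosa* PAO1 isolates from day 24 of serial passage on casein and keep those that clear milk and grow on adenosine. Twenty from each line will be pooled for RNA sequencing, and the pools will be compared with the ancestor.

Start from what enters the pool. The two plates admit true cooperators, numbering C. They also admit rpoS mutants, numbering R, which arise during casein passage and look normal on both. These are cheaters: they outgrow cooperators when rare, and without the aminopeptidase PaAP they grow poorly by themselves.

The mutant share of the pool is thus f = R/(C + R). Since R can be a quarter of the whole population, five or more of twenty isolates can be cheaters. With equal RNA contributions, a transcript wholly dependent on RpoS would fall to about 1 − f of its ancestral level even if the cooperators had not changed at all. Deeper sequencing cannot remove that bias.

It follows that R must be removed before pooling. Patch each candidate, with ancestor and rpoS null controls, on M9 agar lacking ammonium and containing 0.5% N-acetyl-L-glutamate plus 0.5% sodium pyruvate. Reject those with negligible growth after 24 hours at 37°C. Partial mutants can survive this cut, so inoculate the rest into the liquid version at an OD600 of 0.05. Pool only isolates that, like the ancestor, exceed 1 at 18 hours.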